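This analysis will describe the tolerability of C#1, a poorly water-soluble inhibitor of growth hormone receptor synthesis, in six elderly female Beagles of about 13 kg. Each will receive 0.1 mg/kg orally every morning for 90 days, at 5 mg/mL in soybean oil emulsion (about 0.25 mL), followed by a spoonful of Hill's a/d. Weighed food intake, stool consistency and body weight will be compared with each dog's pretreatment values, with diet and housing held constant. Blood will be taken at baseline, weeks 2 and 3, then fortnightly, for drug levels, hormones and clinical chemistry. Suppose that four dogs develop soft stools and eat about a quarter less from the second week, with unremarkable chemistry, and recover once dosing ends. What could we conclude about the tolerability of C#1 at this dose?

Let's start with what else changes when dosing begins, since each dog is her own control. She gets the emulsion as well as C#1, and oil can loosen stools and dull appetite. But we're giving only 0.25 mL. Even as pure oil, that is about 0.23 g of fat, against roughly 15 to 25 g in an ordinary daily ration. We would expect to need many times that amount to upset four dogs for weeks.

Next we have the spoonful of a/d. It is rich, but supplies roughly 10 to 20 kcal of a daily 600 or so, which can't displace a quarter of their food. Any upset from so small a dietary change should be brief.

Could age or chance illness do it? That might explain one dog, but it fits poorly with four starting together and recovering on withdrawal, with diet and housing unchanged.

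So we can reasonably conclude that C#1 at 0.1 mg/kg daily probably causes reversible soft stools and reduced appetite, making it imperfectly tolerated in these elderly females. Normal chemistry argues against overt liver or kidney injury, but doesn't exclude gut effects. We would grade severity by weight loss, since a sustained 25% fall in intake matters, and treat four of six as only a rough incidence.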